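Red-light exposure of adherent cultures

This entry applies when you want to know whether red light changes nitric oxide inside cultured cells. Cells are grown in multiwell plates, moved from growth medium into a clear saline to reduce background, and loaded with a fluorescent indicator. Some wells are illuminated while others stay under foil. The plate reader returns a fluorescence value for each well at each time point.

1. Put 8 mM sodium pyruvate in the DPBS used for exposure, with 5 µM DAF-FM diacetate, at 37°C. Removing medium also removes fuel, and plain saline can abolish the response. Expect a rise of around 15% with pyruvate, whereas succinate can produce a fall of around 20%. Glucose and arginine are untested as replacements.
2. Pilot pyruvate, no substrate and any other intended fuel on one plate, each with covered shams. These expectations come from one retinal line, wavelength and probe, so your cells may differ.
3. Calculate 100 × (exposed − sham)/sham within each buffer and time point. Report raw values too, since dim shams magnify percentages.
4. Try several doses around 3 J/cm² at fixed irradiance, because irradiance alters the signal per joule.
5. Read immediately and over several hours. The dye accumulates signal, so estimate production from slopes.
6. Include a nitric oxide scavenger and illuminated cell-free dye to reveal nonspecific fluorescence.
7. If shams are dim and the response is flat or negative, retest with pyruvate before adjusting the lamp, because more light cannot replace missing fuel.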